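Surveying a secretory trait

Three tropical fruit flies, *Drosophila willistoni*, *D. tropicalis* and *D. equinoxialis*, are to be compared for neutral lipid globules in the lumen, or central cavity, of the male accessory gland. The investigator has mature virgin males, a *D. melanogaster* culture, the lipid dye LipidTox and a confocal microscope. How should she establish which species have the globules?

The customary approach is to stain whole glands and read darkness as absence, but this confuses missing globules with undetected ones. In *D. willistoni*, the globules give little LipidTox signal until the gland is punctured. Its two relatives need not behave alike, so their negatives remain unknown pending a direct test.

That test compares a few opened and whole glands of each species, including *D. melanogaster* as the positive control. Fixation takes 20 minutes in 4% paraformaldehyde, and staining takes one hour in 1:50 LipidTox in phosphate-buffered saline. Bright-field and differential interference contrast views must show that opened glands still contain secretion.

Persistent darkness calls for a second dye on additional opened glands: LysoTracker Deep Red, at 1:100 in the same buffer for one hour. It checks for dye-specific failure without proving lipid content. A finding of no detectable neutral lipid structures requires two negative dyes, retained contents and a stained control. Inconclusive runs are repeated. Wherever LipidTox reveals globules only after puncturing, score them as present and open that species' glands as standard practice.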